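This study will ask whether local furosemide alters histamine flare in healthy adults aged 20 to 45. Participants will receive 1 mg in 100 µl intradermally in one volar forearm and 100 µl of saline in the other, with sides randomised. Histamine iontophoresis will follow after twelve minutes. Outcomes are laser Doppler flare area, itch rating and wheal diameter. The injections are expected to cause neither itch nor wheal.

We will first quantify flare at additional, time-matched furosemide and saline sites receiving no histamine, because symptomless vasodilation could mimic sensitisation. We anticipate approximately 3 cm² with saline and 3–4 cm² more with furosemide. Published findings are inconsistent, so the analyst must confirm this background.

Flare will be the contiguous area exceeding each site's baseline mean plus two standard deviations. The primary within-participant contrast will be (furosemide with histamine − saline with histamine) − (furosemide alone − saline alone). Interpretation will acknowledge that overlapping areas may combine nonlinearly.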